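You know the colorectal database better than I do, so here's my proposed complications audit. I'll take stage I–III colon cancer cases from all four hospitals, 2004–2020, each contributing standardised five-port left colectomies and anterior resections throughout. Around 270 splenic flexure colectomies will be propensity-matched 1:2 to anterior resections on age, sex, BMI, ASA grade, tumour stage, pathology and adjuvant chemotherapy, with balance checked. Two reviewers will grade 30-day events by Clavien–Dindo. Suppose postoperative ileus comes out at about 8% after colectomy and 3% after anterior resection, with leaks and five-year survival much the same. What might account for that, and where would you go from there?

Your reviewers will be measuring recorded treatment for a gut that hasn't restarted, such as nasogastric drainage or parenteral nutrition. A leak or early mechanical obstruction can prompt the same treatment. Similar leak rates argue against the first, and obstruction would need to supply about 13 extra cases to explain the gap, which seems unlikely.

Calendar time deserves a thought, since enhanced recovery and opioid sparing spread during these years and you aren't matching on date. However, all four hospitals contributed both standardised operations throughout. As a rough illustration, if ileus halved between early and late periods, and 60% of colectomies but only 40% of anterior resections were early, the spurious risk ratio would be about 1.14. Yours is about 2.7. With no real difference, you would expect both groups near 5%, or about 13 and 25 events, against your 22 and 16.

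I would read this as a probably real excess of ileus after splenic flexure colectomy. The dissection runs beside the stomach, pancreas and duodenojejunal flexure, and the join is often made outside the abdomen, with more traction and bowel handling. These can delay recovery without affecting anastomotic healing or survival.

Go ahead, adding year and hospital as a sensitivity check. Then pull the ileus grades, imaging and operative notes, looking at operating time, extent of mobilisation, anastomotic technique and opioid use. That will show whether the excess is mostly mild and which part of the operation or aftercare is worth changing prospectively.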